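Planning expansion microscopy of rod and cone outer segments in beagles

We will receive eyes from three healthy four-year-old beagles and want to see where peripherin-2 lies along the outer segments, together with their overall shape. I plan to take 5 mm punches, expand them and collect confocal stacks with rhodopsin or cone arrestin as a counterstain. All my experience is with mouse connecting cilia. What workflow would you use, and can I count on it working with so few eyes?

The usual move is to borrow the mouse fixation of 15 minutes in 4% paraformaldehyde (PFA), but in adult dogs that leaves outer segments severely damaged and unevenly swollen after expansion. It is easy to miss, because connecting cilium and basal body widths stay normal. Allow an extra day and do this instead.

1. Prepare the eyecup with the retina still attached, and fix it in 4% PFA for 3 hours.

2. Transfer it to 2% PFA for 24 hours.

3. Only now cut your 5 mm punches and peel the retina from the pigment epithelium. Brief fixation may allow tearing at this step, or may leave the membranes too weak for gel processing. The cause is unsettled, and finishing fixation first covers both.

4. Keep the punches unfrozen, since frozen sections show mild outer segment damage.

5. Anchor and embed as usual. Denaturing for 90 minutes at 95°C works.

6. Expand, stain and measure the expansion factor, which should still be about four.

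7. Judge preservation from the outer segment outlines in the rhodopsin and cone arrestin channels, then assess your target.

Can you count on it? For better rod and cone outer segment preservation in normal adult dogs, yes, this schedule is known to work. That doesn't promise that every cell will be perfect, or that your peripherin-2 antibody will perform. Many ciliary antibodies work after long fixation, but some stain weakly or fail, and equal brightness between schedules isn't established. Try yours on a punch from the first eye. If it is dim, try intermediate fixation times on a later eye and recheck shape, as the shortest adequate time is still an open question.

Start with the full 3 hours plus 24 hours, and don't peel until both are done.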